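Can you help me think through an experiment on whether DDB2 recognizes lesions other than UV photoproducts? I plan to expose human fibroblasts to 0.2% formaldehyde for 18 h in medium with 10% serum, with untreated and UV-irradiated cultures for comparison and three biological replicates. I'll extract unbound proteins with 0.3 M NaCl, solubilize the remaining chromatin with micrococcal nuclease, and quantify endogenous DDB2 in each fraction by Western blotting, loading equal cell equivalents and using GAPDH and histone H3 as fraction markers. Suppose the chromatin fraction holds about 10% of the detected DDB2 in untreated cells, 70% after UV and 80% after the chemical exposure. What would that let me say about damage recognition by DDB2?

Let's follow a fibroblast into 0.2% formaldehyde, which is about 67 mM. Within minutes, formaldehyde enters the nucleus, overwhelms glutathione-dependent detoxification and starts linking neighbouring proteins. Serum and amino acids consume some, but their reactive groups are too few to neutralize that dose. Over the following hours, metabolism and repair stop. By 18 hours, we are harvesting a cell that has long been dead and substantially fixed.

Now we follow DDB2. It normally makes frequent, brief contacts with undamaged chromatin, and each contact has become a chance to be permanently attached. Our 0.3 M salt wash cannot break those bonds, so DDB2 stays behind and appears in whatever chromatin the nuclease releases. Could trapping carry us from 10% to 80%? It easily could, given that 1% formaldehyde crosslinks chromatin in ten minutes and we allow about a hundred times longer at a fifth of the concentration.

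Some DDB2 may also remain insoluble or run as large complexes, so our 80% describes only what we recover. GAPDH shifting into chromatin or poor H3 recovery would flag fixation, although clean markers would not exclude trapping of a protein that scans DNA.

We can therefore read the UV result as the expected damage recruitment, but the formaldehyde result most likely reflects crosslinking and says nothing reliable about recognition of other lesions. We should instead try roughly 0.1 to 0.5 mM for a few hours, confirm viability at harvest, check the final pellet, and require retention of wild-type DDB2 above that of a lesion-binding mutant.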